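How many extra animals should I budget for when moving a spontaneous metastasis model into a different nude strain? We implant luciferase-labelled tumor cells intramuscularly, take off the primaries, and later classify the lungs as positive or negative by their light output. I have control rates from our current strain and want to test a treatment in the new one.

Lungs register as positive only when their metastases grow large enough to emit detectable light. Another strain may have equally frequent but smaller deposits, leaving every lung dark however many animals you add.

Budget for histology as the primary endpoint. Image about ten untreated mice's lungs in the new host, then fix them all and read evenly spaced stained sections. Calculate group sizes from the incidence on those slides.

The evidence is slight and labs disagree, so use that pilot to check whether imaging really misses your lesions.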